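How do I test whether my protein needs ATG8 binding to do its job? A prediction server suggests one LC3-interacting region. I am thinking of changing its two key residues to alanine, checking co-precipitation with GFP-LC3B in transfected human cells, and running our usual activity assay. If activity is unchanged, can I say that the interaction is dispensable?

You could end up reporting ATG8 independence for a mutant that still binds most of the family. Humans have six paralogs, and LC3B does not speak for them all. For LMX1B overexpressed in human cells, the double-alanine change reduces LC3B and GABARAP-L2 binding but leaves the other four, and function, roughly intact. Proteins vary: in its relative LMX1A, the equivalent change does not even reduce LC3B binding.

Call your aromatic residue 0. Make your planned substitutions at 0 and +3, and separately remove the ten residues from −1 through +8. Then do the decisive experiment, which is to pull down wild type and both mutants with each of the six GFP-tagged paralogs. Use GFP alone as the negative control and p62 as the positive, load 5% inputs, normalize to input and captured bait, and replicate.

If you use the deletion, check its expression, location and an activity unrelated to ATG8, as the cut itself might do damage. Take forward a mutant only if it binds much less to everything wild type binds. Choose the alanines if both manage that, and look elsewhere in the protein if neither does.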